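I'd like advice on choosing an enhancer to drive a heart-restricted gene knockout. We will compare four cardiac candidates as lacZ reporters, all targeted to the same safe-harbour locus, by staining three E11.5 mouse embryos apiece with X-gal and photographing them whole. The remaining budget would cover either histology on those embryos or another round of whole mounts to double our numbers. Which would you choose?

Variation between insertion sites would ordinarily argue for more embryos, but your shared locus removes that concern.

What catches my attention is that you need a trustworthy negative right beside your positive, in tissue with a colour of its own. When signal is obscured by a specimen's layout, it is obscured in every replicate. The reddish liver lies just under the heart, which probably explains why its staining can be missed even in clean-looking embryos. You could choose a driver that also deletes your gene in liver, then blame the phenotype on the heart.

Buy the histology, and section all four candidates before calling any inactive in liver. Specify no xylene, as it can dissolve the stain. From 70% ethanol, use 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Cut 5 µm sections through both organs, and favour a candidate whose heart stays blue while its liver matches a nontransgenic control.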